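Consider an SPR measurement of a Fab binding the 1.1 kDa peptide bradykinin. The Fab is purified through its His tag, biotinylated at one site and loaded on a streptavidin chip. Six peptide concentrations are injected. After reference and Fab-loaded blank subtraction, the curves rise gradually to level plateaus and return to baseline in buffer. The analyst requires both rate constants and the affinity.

Small antigens need special care when a Fab is captured through one His tag. Binding can then apparently release Fab, causing downturns and negative tails that blanks cannot remove and that call for separate phase fits. Here, biotin and streptavidin hold the Fab firmly, and the curves show neither symptom.

Ordinary global 1:1 fitting is therefore appropriate. Fit the complete curves to dR/dt = ka × C × (Rmax − R) − kd × R, sharing ka, kd and Rmax across concentrations C. Inspect the residuals, calculate KD = kd/ka, and report the antibody format and capture method.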